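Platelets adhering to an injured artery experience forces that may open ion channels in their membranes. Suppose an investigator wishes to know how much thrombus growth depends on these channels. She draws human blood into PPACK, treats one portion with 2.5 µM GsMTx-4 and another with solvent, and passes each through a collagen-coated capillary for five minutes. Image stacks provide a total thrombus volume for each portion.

These two volumes cannot isolate the contribution she wants. At this concentration, GsMTx-4 also removes about 40% of the calcium response through P2X1, an ATP-gated channel that helps thrombi grow in whole blood. Some of the lost volume may therefore have nothing to do with mechanosensing.

The remedy is to silence P2X1 on both sides of the comparison. First verify that 1 µM NF449 abolishes the response to 10 µM α,β-methylene ATP in Fura-2-loaded washed platelets, with external calcium and 0.32 U/mL apyrase to prevent desensitisation. Then divide each donation into four solvent-matched portions: vehicle (C), GsMTx-4 (G), 1 µM NF449 (N), and the combination (NG).

For every donor, 100 × (1 − NG/N) gives the percentage of volume sensitive to GsMTx-4 once P2X1 is blocked. The expression 100 × (N − NG)/C gives that loss relative to untreated blood. Report both, with their denominators, as the P2X1-independent, GsMTx-4-sensitive component. If N equals C, investigate desensitisation or failed antagonism. Assigning the component to Piezo1 requires genetic evidence.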